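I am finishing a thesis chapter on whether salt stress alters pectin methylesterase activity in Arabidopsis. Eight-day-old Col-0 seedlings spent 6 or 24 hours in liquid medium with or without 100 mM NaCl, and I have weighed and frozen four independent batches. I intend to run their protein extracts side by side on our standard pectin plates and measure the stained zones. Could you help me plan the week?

Build the week around varying the gel. Salt seems to activate enzyme the seedlings already have, and extraction removes the surroundings responsible. Your side-by-side plate could therefore show nothing despite a real response.

First, extract in 500 mM KCl so that controls are not exposed to NaCl.

Next, pour 1% agarose with 0.1% highly esterified pectin, 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0. Supplement half the plates with 100 mM NaCl. Run every extract on both kinds, using 5 µg protein, matched buffer volumes and boiled blanks. After a night at 37°C, stain with ruthenium red. One extract across both gels tests direct activation, whereas treated against untreated on plain gel tests extractable activity. The buffer already supplies about 100 mM sodium, so establish your effect size with a dose series.

Finally, use reserved tissue to dot-blot wall pectin with 2F4 and JIM5. Expect the clearest de-esterification at 24 hours. LM19 and LM20 alone could miss it. This blot is what connects stimulation on a plate to events in the seedling.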